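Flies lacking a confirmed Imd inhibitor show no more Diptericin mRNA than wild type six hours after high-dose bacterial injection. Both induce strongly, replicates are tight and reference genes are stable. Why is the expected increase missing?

Most likely Diptericin is hiding the increase. Six hours after a large injection it may already be at its ceiling, while Attacin D can still rise above wild type. Run Attacin D on the same cDNA first. This applies to Providencia rettgeri and Listeria infections but may not hold everywhere, so check it with a known derepressed line, such as a pirk mutant.

Look at your existing data as expression relative to the reference genes, too. If you calculated fold induction against each genotype's own baseline, raised resting expression in the mutant could hide a higher induced level.

Many Imd inhibitors mainly set the activation threshold or speed up shutoff, and your conditions test neither well. If Attacin D is also flat, I'd inject your current dose and 10, 100 and 1,000-fold dilutions, collecting at 6, 24 and 48 hours, with uninjected and buffer-injected controls. Heat-killed bacteria help here, because differences in clearance won't confound the decline. A gap only at lower doses points to saturation, while a gap only at later times points to defective shutoff.

If the curves still overlap, consider where the inhibitor acts. Toll input can mask one like Pickle, which represses only transcription driven by Relish alone. That input varies with the stimulus, even for Attacin D, so choose a transcript whose induction disappears in Relish mutants but persists in spätzle mutants. Some inhibitors matter mostly in the gut, so try oral Ecc15 infection and dissected guts. Others, such as the amidase PGRPs, partly cover for one another and may need a double mutant. Before building one, verify the genotype and compare against a matched background, since Diptericin induction varies considerably between strains.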